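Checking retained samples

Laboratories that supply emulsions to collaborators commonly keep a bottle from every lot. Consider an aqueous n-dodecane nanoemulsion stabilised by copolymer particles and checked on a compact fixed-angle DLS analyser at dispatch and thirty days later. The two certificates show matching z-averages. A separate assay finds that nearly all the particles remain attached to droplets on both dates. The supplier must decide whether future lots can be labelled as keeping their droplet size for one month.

Neither result justifies the label. Dodecane dissolves enough in water to pass from small droplets to large ones, a process called Ostwald ripening. The z-average, obtained from all sizes at once, can stay almost constant meanwhile, and particles can remain adsorbed as droplets grow. Stability must be judged from the full distribution, particularly its width, using a technique that separates sizes.

1. Recover the polydispersities behind both certificates. A distinct increase is already evidence of broadening.
2. Set aside replicate bottles of a new lot. Prepare a matching emulsion with squalane, whose much lower solubility should leave it little changed at room temperature.
3. Examine both by analytical centrifugation immediately and at weekly intervals through the month. Start by diluting to 1% v/v, filling 2 mm cells and raising the speed stepwise from 500 to 4000 rpm.
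4. Turn each creaming velocity v into a diameter with d = √[18ηv/(Δρa)]. Here η is the aqueous viscosity, Δρ the density difference between water and droplet, and a the centrifugal acceleration, all in SI units. Taking 750 kg/m³ for dodecane droplets neglects their denser shells, which biases absolute diameters but still allows relative changes to be followed.
5. Overlay the cumulative volume-weighted distributions. Tabulate the mean and the standard deviation of each, noting any coarse tail or second population. Widening beyond the scatter between bottles counts against the label even if the mean hardly moves.
6. Search for large droplets by optical microscopy, and consult the control. Growth with dodecane but little with squalane supports ripening as the cause.

Hidden growth is documented for only a few similar copolymer systems, so this product may yet pass. No correction factor can extract the answer from its z-averages. Until fuller data exist, the certificate should say that the z-average did not change measurably, that it can miss ripening, and that the degree of coarsening has not been established.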